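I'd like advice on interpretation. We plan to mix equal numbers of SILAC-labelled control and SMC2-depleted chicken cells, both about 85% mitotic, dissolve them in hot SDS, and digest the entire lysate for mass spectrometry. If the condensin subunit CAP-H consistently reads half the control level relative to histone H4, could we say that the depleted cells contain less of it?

A cell-cycle difference is an unlikely explanation, given your matched mitotic indices. Pooling unlike populations before processing does catch my eye, since any cleanup may favour the sturdier one. In chromosome isolations, condensin depletion roughly halves recovery, probably through breakage, so those samples must be purified separately and matched by DNA before H4 normalization.

That bias requires a discarded fraction for damaged chromosomes to disappear into. You digest the entire lysate, so broken and intact chromosomes contribute alike. Yes, you could conclude that the cells contain about half as much CAP-H. Keep your early mixing and normalize as usual.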